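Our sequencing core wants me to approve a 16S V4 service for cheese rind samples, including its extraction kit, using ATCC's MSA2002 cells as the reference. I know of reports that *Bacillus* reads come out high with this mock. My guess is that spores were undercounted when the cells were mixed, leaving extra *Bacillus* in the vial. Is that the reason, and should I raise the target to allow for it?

My spore idea is only a guess. The excess does occur across kits, in one lot at the least, and probably reflects something about the material. Shared method bias or a faulty expectation could still explain it, so I won't move the target on that theory.

I'll check the certificate and 16S copy numbers, then extract ATCC and Zymo cells in duplicate with every candidate kit. Both count unless all kits badly skew one alike. In that event, I'll disclose the mismatch and provisionally approve the best kit on the other.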